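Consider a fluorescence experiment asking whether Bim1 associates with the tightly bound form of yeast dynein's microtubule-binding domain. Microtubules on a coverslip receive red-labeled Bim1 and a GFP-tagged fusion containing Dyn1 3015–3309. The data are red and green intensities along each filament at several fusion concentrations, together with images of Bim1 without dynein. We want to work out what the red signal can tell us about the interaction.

The usual approach reads recruitment against added fusion, which assumes that the fusion occupies microtubules in the intended state. Neither occupancy nor state is assured.

With polymerized tubulin T in excess, fraction bound = Bmax × T/(Kd + T). At 1 µM tubulin, a Kd of 1 µM gives half of maximal binding, whereas 9 µM gives a tenth. Therefore, plot red against bound green.

Next, dynein-dependent recruitment equals bound fusion multiplied by partner recruited per fusion. The plot corrects the first factor, but the second can depend on conformation, which stalk helix alignment controls. Four extra residues make 3015–3309 behave as the weak 89:82 alignment, so even matched occupancy can understate an interaction.

It follows that the construct must change. Join Dyn1 3097–3220 directly to seryl-tRNA synthetase's own helices, using 23 outgoing and 29 return residues. Alternatively, cross-link a 3019–3309 fusion (85:82) through K3077C/A3250C and exclude reductants. Verify affinity, since the graft's roughly ninefold advantage is imprecise.

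Finally, Bim1's own microtubule binding adds background. Try subtilisin-treated microtubules, and confirm that this binding disappears.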